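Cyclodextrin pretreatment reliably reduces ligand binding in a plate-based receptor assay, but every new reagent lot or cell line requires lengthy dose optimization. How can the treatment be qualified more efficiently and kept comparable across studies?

Qualify the treatment by the cholesterol depletion it achieves, and carry that target between studies. Assuming you use methyl-β-cyclodextrin, the same nominal dose extracts different amounts depending on methyl substitution, water content, cell density and each line's lipid composition.

Do one thorough calibration in a reference line, using 0, 1, 2.5, 5, 7.5 and 10 mM for 30 minutes at 37 °C in serum-free medium. Measure specific binding, viability and cholesterol in parallel wells, with a fluorometric enzymatic assay normalised to protein. Choose a window that gives a clear binding effect in healthy cells, for example 30 to 40% depletion with at least 90% viability and cell retention.

Cyclodextrin can also remove phosphatidylcholine and sphingolipids, even when cholesterol barely changes. This doesn't happen in every system, so check both by thin-layer chromatography during that calibration, per mg protein. If binding tracks their loss, add them to your acceptance criteria.

For each new lot, run the cholesterol assay beside the old lot at 0.5, 1 and 1.5 times the working dose, and accept it within a preset margin, such as five percentage points of depletion. For a new line, run five doses, interpolate to the target, and confirm binding and viability there. Either should take about a day. Better still, buy one large lot, store it dry, and prepare solutions fresh using its stated average molecular weight.

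Fix confluence, volume per well, washes and the delay before binding, keeping that interval short and serum-free because surface cholesterol recovers. Wash thoroughly, since residual cyclodextrin can capture hydrophobic ligands, and check cell number after the final wash, since detachment mimics lost binding. Include untreated, reference-dose and nonspecific-binding wells on every plate, and chart them to catch drift. Once per line, confirm that cholesterol add-back restores binding, and run a saturation curve to separate affinity changes from receptor loss. Rescue doesn't identify what was removed, since added cholesterol may compensate for other lost lipids.

Equal percentage depletion won't always give equal effects across lines, so report baseline and remaining cholesterol alongside dose and lot. If total cholesterol predicts binding poorly, check the other lipids in that line and try calibrating against accessible surface cholesterol with a D4 probe. If the dose response is too steep to reproduce, use defined mixtures of empty and cholesterol-loaded cyclodextrin, which drive cells towards a set level.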